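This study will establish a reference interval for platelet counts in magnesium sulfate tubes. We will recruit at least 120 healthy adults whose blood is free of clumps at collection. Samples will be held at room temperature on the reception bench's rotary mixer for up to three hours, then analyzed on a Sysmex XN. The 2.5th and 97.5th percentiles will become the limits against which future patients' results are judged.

Handling will be amended before percentiles are calculated. Three hours of rotation clumps platelets in magnesium sulfate and lowers counts about 30%, which would depress the limits and conceal truly low patient counts. Tubes will instead stand upright and still, inverted only at collection and before fluorescence counting, which preserves almost the whole count. Citrate offers no escape, dropping about 10% within 15 minutes of rotation, perhaps through tiny aggregates. Since losses vary widely, agitated specimens will be replaced with fresh, promptly counted ones. Only unagitated specimens will define the interval.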